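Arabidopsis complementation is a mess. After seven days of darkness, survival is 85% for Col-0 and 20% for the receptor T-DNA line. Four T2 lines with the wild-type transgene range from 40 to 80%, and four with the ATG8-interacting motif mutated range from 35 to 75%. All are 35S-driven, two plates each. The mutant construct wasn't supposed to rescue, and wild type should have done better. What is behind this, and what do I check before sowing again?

Most likely, segregation and variable expression are blurring the comparison, so you can't yet say whether the motif matters. Check these in order:

1. T2 seed is segregating. Without selection, a quarter of the seedlings from a single-locus line lack the transgene, so perfect rescue gives only about 69% survival. Score the marker on about 100 seeds per line, keep those segregating 3:1 and take homozygous T3s forward.
2. Expression from 35S varies. Silencing could weaken wild-type rescue, while excess mutant protein could compensate for weak binding. Blot all eight lines, or use RT-qPCR, and plot survival against expression. If the mutant rescues only at high levels, compare matched low expressers.
3. The mutant still reaches ATG8, through a second motif or a partner. Suspect this if it rescues at low expression too, and test by co-IP. If binding really is gone, the motif may be dispensable for survival, so check cargo turnover directly.

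Two plates are also too few for such a variable assay. When you resow, use at least six, with both controls on each, seed of similar age and sucrose-free medium without selection. Score new growth blind after a week back in the light.

Start native-promoter constructs now as your fallback, since those lines will take months if you can't find matched 35S ones.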